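A faint fluorescent rim outlines plant cells that overexpress a tagged Golgi phosphate transporter. This stray surface protein probably exports phosphate, so the seedlings leak as much as those lacking the transporter, and a working protein appears broken.

In brain organoids, prolonged light-driven production of the messenger cAMP alters cell fate whether it starts in cilia or cytosol, possibly by flooding both. Location then appears irrelevant. Each case loses a distinction when something is supplied in excess.

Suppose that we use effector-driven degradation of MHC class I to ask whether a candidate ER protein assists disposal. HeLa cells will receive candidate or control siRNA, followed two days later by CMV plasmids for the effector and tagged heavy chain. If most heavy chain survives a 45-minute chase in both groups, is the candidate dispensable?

| Case | Oversupplied | Contrast lost |
|---|---|---|
| Seedlings | Transporter | Working or absent protein |
| Organoids | cAMP | Cilium or cytosol |
| HeLa | Heavy chain | Control or knockdown |

The match is one of pattern only, but it warns that a real helper could be dismissed. With little degradation in the control, a knockdown has little to prevent.

CMV-driven heavy chain can remain stable despite ample bound effector, probably because ER-associated degradation is saturated. Switch the substrate to the weaker SFFV U3 promoter. In control cells, titrate it from 50 to 500 ng per well of a six-well plate, with total DNA unchanged, and retain the lowest quantifiable level. Set the effector dose next, and repeat the knockdown once controls show clear turnover.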